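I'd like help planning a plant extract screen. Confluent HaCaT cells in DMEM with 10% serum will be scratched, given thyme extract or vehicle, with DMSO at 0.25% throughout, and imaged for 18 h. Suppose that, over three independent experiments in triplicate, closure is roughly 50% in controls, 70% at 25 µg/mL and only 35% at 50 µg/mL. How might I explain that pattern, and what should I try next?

The likeliest explanation is a biphasic response: the extract promotes closure at 25 µg/mL, but at 50 µg/mL it begins to harm the cells or slow their movement or division. If the differences hold across the three experiments, the next step is a finer dose series with viability measured alongside it.

This pattern is plausible for a mixture. Thyme contains polyphenols such as rosmarinic acid and, depending on the extraction, thymol and carvacrol, which disturb membranes at higher concentrations. Inhibition can therefore overtake stimulation over a narrow range. You might wonder about the DMSO, but HaCaT cells generally tolerate 0.25% for 18 hours, and every well receives the same amount. Any small solvent effect is already in the 50% control value and would not explain closure rising at one dose and falling at the next.

I would test about 6, 12.5, 25, 35, 50 and 75 µg/mL, keeping DMSO constant and including EGF as a positive control. Measure viability at 18 hours in equally confluent wells, using live/dead staining and cell counts, since plant polyphenols can reduce MTT directly. Also look through your images for rounding or detachment. Cell loss at 50 µg/mL would point to toxicity, whereas an intact, viable sheet would suggest slower migration or division.

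Then find out what drives the improvement. In 10% serum, both migration and proliferation can contribute to closure, so repeat the vehicle and 25 µg/mL conditions after mitomycin C pretreatment, and measure EdU incorporation in separate wells. If the advantage persists with division blocked, it reflects migration. Tracking cells at the wound edge will show whether they move faster or more directly.

For the analysis, average each set of triplicates and compare doses with vehicle using the three experiments as your independent replicates.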